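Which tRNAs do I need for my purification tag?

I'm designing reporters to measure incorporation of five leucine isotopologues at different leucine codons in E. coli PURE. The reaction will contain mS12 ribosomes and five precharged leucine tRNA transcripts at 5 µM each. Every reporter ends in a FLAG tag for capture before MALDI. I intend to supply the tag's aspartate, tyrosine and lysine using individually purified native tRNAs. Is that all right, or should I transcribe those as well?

Those can stay native. The trouble comes from native tRNAs that compete for the codons you are dividing. For example, retaining native Leu(CAG), Leu(GAG) and Leu(CAA) beside two transcripts gives a messier leucine split in PURE, mS12 ribosomes notwithstanding. You already have transcripts for all five competitors. The aspartate, tyrosine and lysine tRNAs read other codons and take no part in that contest, so transcribing them would add work without sharpening your assignments. Use your purified natives for the tag and run the reporters as designed.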